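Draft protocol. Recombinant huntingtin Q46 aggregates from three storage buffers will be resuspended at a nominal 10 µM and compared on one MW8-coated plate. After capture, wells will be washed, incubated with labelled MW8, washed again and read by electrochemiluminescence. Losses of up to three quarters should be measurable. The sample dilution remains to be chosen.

Comments. Plate-to-plate variation can be set aside, since all samples share one plate.

Heavy dilution can put an analyte beneath an assay's reach. With these antibodies in TR-FRET, anything below roughly 40 nM is missed, so work is done at several hundred nanomolar. The probable reason is that signal requires closely paired antibodies and is read against unbound label. Your sandwich needs no such pairing and washes that label away. Its limit is about 20 pM, so the customary large dilution is right.

1. Dilute each stock a hundredfold twice, in albumin and Tween-20 buffer.
2. Dilute twofold more to 500 pM, at which a three-quarters loss still leaves 125 pM.
3. Capture, wash and read alongside the usual standards and blanks.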